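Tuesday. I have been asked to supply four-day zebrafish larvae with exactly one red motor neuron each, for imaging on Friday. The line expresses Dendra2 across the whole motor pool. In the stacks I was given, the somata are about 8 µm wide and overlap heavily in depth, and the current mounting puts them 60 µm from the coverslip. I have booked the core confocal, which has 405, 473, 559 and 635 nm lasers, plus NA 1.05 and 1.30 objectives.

My first thought is 405 nm, but its cone would redden the overlapping cells however far I turned it down. Primed conversion should keep the mark near the focus. I had assumed that meant installing beam-separating optics, but visible red light and high NA make them unnecessary.

So the lens and mounting come first. At NA 1.05 the zone would be thicker than a soma, which settles it for the 1.30. Even then I expect about 8 µm at 50 µm depth, against 4 µm at 20 µm. I'll remount and choose the nearest cells.

I need the power meter to set 3 µW of 473 nm and 1.5 mW of 635 nm at the sample. I'll run them simultaneously over a 4 µm circle mid-soma, at 2 µs per pixel, for up to a minute, checking at 559 nm between bouts. Dim cells get longer scans, since extra blue would bleach them.

My thickness estimates are from gels, so I'll practice on spares and check every larva's side views before handing it over.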